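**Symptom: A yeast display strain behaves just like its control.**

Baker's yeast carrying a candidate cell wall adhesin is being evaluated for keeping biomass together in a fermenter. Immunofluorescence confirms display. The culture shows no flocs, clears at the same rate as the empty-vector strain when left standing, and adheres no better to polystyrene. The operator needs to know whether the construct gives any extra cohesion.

**Possible cause:** The protein may hold only cells that have been pressed together. Settling and plastic adhesion do not test how readily packed cells separate.

**Action:** Match cultures at OD600 0.5 and pellet 5 mL in identical 15 mL tubes. Do not pour off the liquid or loosen the pellet, because its gradual breakup is the measurement. Transfer to a roller at 33 rpm at room temperature, and read the upper liquid's OD600 at 0, 30, 45, 60, 90 and 120 minutes.

**Adjustment:** Start with 3,200 × g for 5 minutes at 4 °C. These conditions rest on sparse bacterial evidence, so alter the spin and sampling until control yeast disperse over several readings.

**Interpretation:** Compare areas under the OD curves from three or more independent runs. A lower area indicates resistance to dispersal, provided total OD matches after complete resuspension. Different packing or sticking to the tube could contribute. Record a negative only when the confidence interval for the difference fits inside your preselected margin.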